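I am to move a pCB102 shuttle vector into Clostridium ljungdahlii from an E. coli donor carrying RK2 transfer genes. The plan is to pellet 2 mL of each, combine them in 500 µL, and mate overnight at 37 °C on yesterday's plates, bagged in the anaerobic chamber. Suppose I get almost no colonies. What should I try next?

Most people would blame the replicon, but pCB102 works well in this species. I am more interested in the fact that two cells must stay touching while surrounded by liquid. A fragile contact has less chance of lasting when the partners can drift, and dry agar probably helps by drawing that liquid away.

My half millilitre, new agar and bag all keep the mating wet, which lowers yield in this pairing. Even good conditions convert only about two recipients per million, so with my small pellet I could end up rejecting a sound vector.

Next I will remove water and add cells. I will leave rich, antibiotic-free plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. I will concentrate 40 mL of recipient at OD600 0.2–0.3 and 40 mL of washed donor into about 100 µL altogether, spread it, and let it dry completely, unbagged, over 12–20 hours.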